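# Use ligation when ChIP read ends must locate a binding site

In crosslinked, sonicated yeast chromatin, on-bead Tn5 tagmentation (ChIPmentation) gives worse 5′-end resolution than ordinary ligation-based ChIP-seq. With ligation, forward-strand 5′ ends fall left of the bound site and reverse-strand ends fall right. Tagmentation puts many ends on the wrong side, yields more long inserts and biases ends toward Tn5's preferred sequences. Choosing it to save steps therefore costs you the strand separation used to locate a factor, although the added error in site coordinates isn't established.

To locate sites from 5′ ends, use ligation:

1. Sonicate the chromatin to 100–500 bp, then immunoprecipitate.
2. Ligate adapters to the sonicated ends with a standard ChIP-seq protocol.
3. Plot each strand's 5′ ends around strong, isolated motifs. Use both 200 bp and 2 kb windows, since narrow windows hide broad flanking signal (shoulders).
4. Call sites as usual: shift each strand inward by half the distance between the forward and reverse peaks and take the summit.

A possible explanation for the mixing is that Tn5 cuts a molecule several times and holds the pieces together, so pieces lacking the crosslink survive washing. This isn't established, and crosslinks to neighboring proteins could retain those pieces instead. Ligation works either way because it makes no new cuts.

The mixing is known mainly from the sequence-specific factor Ume6; Abf1 and Reb1 appear similar. Whether it extends to mammalian cells, histone marks or unsonicated methods isn't established. Commercial Tn5 gives somewhat smaller shoulders than homemade enzyme, but they stay prominent and the sequence bias remains. Adding more Tn5 barely reduces shoulders.

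To keep tagmentation or assess another system, split duplicate sonicated ChIPs between tagmentation and ligation, matching size selection and depth. Compare the background-subtracted fraction of wrong-side 5′ ends around strong, isolated motifs. If tagmentation's fraction is consistently higher, use ligation. If both are similarly low, keep tagmentation for locating sites. If both are high, examine background, clustered sites and read handling. This detects mixing, but doesn't explain it or exclude sequence bias.

ChIP-exo gets much sharper ends by trimming DNA toward the crosslink with an exonuclease. These sharp ends survive tagmentation, so tagmentation-based ChIP-exo 3.1 can locate sites if shoulders spanning hundreds of bases are tolerable. With or without trimming, Tn5's sequence bias skews occupancy estimates, and its long-insert bias may affect which sites are detected. Strand mixing doesn't matter in ATAC-seq or shotgun sequencing.

If you only need rough positions of strongly enriched regions, keep tagmentation. If you locate sites from strand-specific 5′ ends, ligate. For near-base resolution with little shouldering, use ChIP-exo 5.0, which ligates the first adapter before trimming.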